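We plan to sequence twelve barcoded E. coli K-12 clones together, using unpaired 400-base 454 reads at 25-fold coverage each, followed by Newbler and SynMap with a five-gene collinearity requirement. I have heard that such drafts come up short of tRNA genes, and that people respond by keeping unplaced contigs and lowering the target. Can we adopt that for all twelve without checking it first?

Adopt it as a starting point, but do check. This pipeline yields about 46 of the 86 genes, with nearly all the others belonging to tRNA clusters and rRNA operons at contig breaks. Unplaced contigs might hold collapsed copies, or those genes might never get assembled, so keeping everything may restore few. Run one predictor with matching settings on the reference, all contigs and each ordered sequence, then align and compare loci. Search the reads before declaring any deletion. Keep the contigs now, and accept counts near 46 once the losses map to repeat breaks.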